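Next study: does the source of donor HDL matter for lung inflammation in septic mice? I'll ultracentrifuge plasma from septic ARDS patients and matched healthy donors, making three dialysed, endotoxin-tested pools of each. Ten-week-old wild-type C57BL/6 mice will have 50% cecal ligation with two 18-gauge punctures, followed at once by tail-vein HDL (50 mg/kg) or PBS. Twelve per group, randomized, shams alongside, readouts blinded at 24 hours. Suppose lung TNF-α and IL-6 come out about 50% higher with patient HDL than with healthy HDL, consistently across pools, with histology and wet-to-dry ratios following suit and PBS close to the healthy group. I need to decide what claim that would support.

Injected HDL mixes with the recipient's lipoproteins, and 50 mg/kg supplies roughly 1.25 mg per mouse, comparable to its own circulating HDL protein. Could that native pool distort the comparison? Randomized groups share the same background, so it might soften a difference but would not create one that consistently follows donor type.

The result would support the claim that HDL from septic ARDS patients worsens lung inflammation, tissue injury and oedema in septic mice at 24 hours, with TNF-α and IL-6 about 50% above the healthy-HDL group. Because PBS resembles healthy HDL, the patient material adds harm, while healthy HDL shows no evident protection at this dose.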